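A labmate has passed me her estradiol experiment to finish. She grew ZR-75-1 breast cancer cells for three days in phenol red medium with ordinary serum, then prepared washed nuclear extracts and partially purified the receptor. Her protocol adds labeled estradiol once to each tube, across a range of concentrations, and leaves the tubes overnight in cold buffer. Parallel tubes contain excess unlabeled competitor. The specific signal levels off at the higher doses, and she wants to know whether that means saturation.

Subtracting nonspecific binding at every concentration is the step that matters most, and her competitor tubes let me do it. I will then fit specific binding as Bmax × L/(Kd + L), where L is the free labeled estradiol concentration.

I know that a flat estradiol result can be wrongly called saturation. That happens in growth assays lasting days, when living breast cancer cells load unchanged medium with secreted factors that blunt their response. Sparse seeding and a complete daily medium change are the remedy there.

Her overnight tubes, though, contain extracted receptor in buffer. The culture medium was washed away, nothing is secreting, and the measurement is binding. That source of error is absent, so a single addition followed by an undisturbed incubation is correct.

I will go ahead with the standard analysis, checking that binding reached equilibrium, that the doses bracket the fitted Kd, and that the residuals show no trend. If those checks pass, I will tell her the plateau reflects saturation of the available sites and report both parameters with their uncertainty.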